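A trace of calcium remains in an ordinary "calcium-free" wash. That is probably enough to hold the human ion channel TRPM2 in its inactive state, making inactivation look permanent. A stronger calcium-binding agent permits partial recovery.

Similarly, human UDP-glucose dehydrogenase made in bacteria emerges from purification holding a metabolite that mimics its natural inhibitor. It lags before any inhibitor is added, until an alkaline borate wash frees it. Both baselines are already treated.

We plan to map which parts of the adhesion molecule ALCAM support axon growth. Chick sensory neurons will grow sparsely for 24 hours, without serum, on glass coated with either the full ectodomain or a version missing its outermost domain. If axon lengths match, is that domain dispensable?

Ask what else could provide the function being removed.

| Case | Intended absence | Hidden supply |
|---|---|---|
| Channel | Calcium | Traces in the wash |
| Enzyme | Inhibitor | Bacterial mimic |
| Neurons | Working ALCAM | Probably shed proteins |

**Prediction.** Glass can support enough growth to conceal ALCAM's contribution, so even a dead fragment might match the full protein. You could wrongly dismiss an essential domain. Not every lab finds this background, so test uncoated glass.

**Remedy.** Washing won't do, because living cells could renew the supply. Cover the glass between patterned gold dots with polyethylene glycol (PEG), which resists protein adsorption. Anchor each construct to the dots by a membrane-proximal His tag and nickel-NTA, so that both face the same way. Compare them at matched spacings from 30 to 140 nm, scoring attachment and length separately, and verify that PEG without ligand stays free of cells.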